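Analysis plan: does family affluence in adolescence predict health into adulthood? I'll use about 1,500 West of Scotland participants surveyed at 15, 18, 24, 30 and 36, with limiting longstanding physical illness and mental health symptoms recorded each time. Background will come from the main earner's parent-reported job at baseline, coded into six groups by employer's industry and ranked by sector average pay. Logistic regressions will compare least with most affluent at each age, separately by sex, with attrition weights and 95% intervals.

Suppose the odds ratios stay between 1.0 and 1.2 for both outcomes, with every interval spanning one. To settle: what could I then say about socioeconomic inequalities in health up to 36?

Your comparison depends on the six groups actually separating richer families from poorer ones. Occupational class schemes do that because they classify a person's own work by skill, authority and employment conditions. An employer's industry lacks that property: a hospital's cleaner and surgeon share a group, as do a bank's messenger and director. Pay varies far more within broad sectors than between their averages, so even your extreme groups will be mixed.

That could hide a substantial gradient. As a rough illustration, if disadvantage doubles the odds of illness but your extreme groups are 60% and 40% disadvantaged, you would see an odds ratio near 1.15. Selective dropout could flatten it further, but your weights partly address that, whereas they cannot repair the exposure.

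You could therefore say only that you found no clear association between the pay ranking of a parent's industry and these outcomes. You could not conclude that socioeconomic inequalities are small or absent up to 36, because these results are expected even if they are sizeable. Recode the original job descriptions into Registrar General's class or NS-SEC, and check against parental education, housing tenure or income where available.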